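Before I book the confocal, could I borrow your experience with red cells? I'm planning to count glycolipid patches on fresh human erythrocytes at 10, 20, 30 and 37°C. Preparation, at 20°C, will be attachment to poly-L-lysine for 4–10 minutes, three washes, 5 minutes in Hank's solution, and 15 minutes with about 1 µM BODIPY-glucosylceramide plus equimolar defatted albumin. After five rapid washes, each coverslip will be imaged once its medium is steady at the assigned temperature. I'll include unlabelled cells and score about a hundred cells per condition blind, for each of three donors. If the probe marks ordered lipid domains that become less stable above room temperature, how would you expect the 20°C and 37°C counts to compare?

My first thought is that every cell spends about half an hour at 20°C, so patches seen at 37°C could be leftovers from the preparation. That depends on how quickly a domain can disperse. Taking lipid diffusion as roughly 0.2 to 1 µm² per second, I estimate that a molecule leaves a micrometre-wide patch within a second and explores the cell in about a minute. Settling the medium temperature probably takes several minutes. Dissolution would have to be hundreds of times slower than diffusion out of a patch to preserve it, which seems unlikely in a cholesterol-rich membrane where even ordered lipid remains mobile.

Next I wonder whether the label could run down faster in the warm samples. Mature red cells have essentially no endocytosis, and the washes remove most of the albumin that would extract the probe. Some short-chain analogue can still escape into the medium, but losing even half would leave a threefold-enriched patch about threefold brighter than its surroundings. That would affect counts only near the detection limit, and the whole-cell brightness in the same images would show it.

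I also have to allow that count and area differ, since a weakening domain might break into several. However, with resolution around 0.25 µm and patches probably a micrometre or less across, fragments would soon become too small and faint to score separately. I could imagine a brief rise near the transition, but fading and disappearance should dominate beyond it.

So, on your hypothesis, I expect fewer patches per cell at 37°C than at 20°C, with more cells showing none and 30°C probably in between. The count needn't reach zero, and preparation at 20°C should not mask the fall. If counts held steady or rose with undiminished patch area and contrast, I would question the hypothesis before blaming the cooling.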